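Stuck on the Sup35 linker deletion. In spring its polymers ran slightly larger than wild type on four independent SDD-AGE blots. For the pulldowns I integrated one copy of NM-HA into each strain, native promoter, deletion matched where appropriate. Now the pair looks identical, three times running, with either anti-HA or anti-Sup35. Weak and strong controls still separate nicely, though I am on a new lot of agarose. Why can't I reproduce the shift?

The likeliest cause is the NM-HA you added. It co-polymerizes with full-length Sup35 and can erase a small size difference, even at single copy, under the native promoter and with the matching deletion. It may recruit chaperones more readily and so offset a fragmentation defect, but that is unproven. Both antibodies would see those same mixed polymers. The agarose is less likely, since your controls separate.

Thaw the spring strains and run them beside the NM-HA pair on one gel with the new lot, at matched protein levels. If only the originals shift, the integration is responsible and your spring result stands. NM-HA could hide a chaperone-binding difference too, so for pulldowns, use anti-Sup35 on the originals or put HA between the M and C domains of full-length Sup35. Confirm that the shift survives tagging, in direction and rough size.

If the originals also match, try the old lot or a longer run, because the controls can separate while a subtler shift is lost. If only removing NM-HA is practical, check several clones, since the prion variant may have changed.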